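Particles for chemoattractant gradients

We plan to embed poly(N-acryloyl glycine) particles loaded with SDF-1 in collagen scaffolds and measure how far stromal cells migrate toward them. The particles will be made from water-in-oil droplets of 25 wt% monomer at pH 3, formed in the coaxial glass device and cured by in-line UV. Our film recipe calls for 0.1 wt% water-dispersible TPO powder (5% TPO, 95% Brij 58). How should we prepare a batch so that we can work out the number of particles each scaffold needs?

Dosing by count requires particles of similar size, since twice the diameter means eight times the volume. The film recipe will not provide them. At 0.1 wt% powder, expect a size coefficient of variation (CV) above 50%.

1. Cut the powder to 0.001 wt%. This is the step that matters most. The powder's surfactant probably lowers interfacial tension and pushes dripping toward jetting, although the nanoparticles or stray light curing liquid near the nozzle could also be to blame. Less powder helps whichever it is.
2. Add it from a stock, because the amount is too small to weigh easily. Disperse 10 mg of powder in water to make 10 g. Combine 0.10 g of this with 2.5 g of monomer, adjust to pH 3 and bring to 10 g with water.
3. Keep the monomer at 25 wt%, where droplets gel cleanly. At 10 wt%, debris and turbidity appear after 15–20 minutes of UV, which points to incomplete gelation, though only by eye.
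4. Run the aqueous phase at 60 µL/h and the oil at 2400–3600 µL/h. These settings give a CV of about 5%, whereas oil at 4800 µL/h raises it to about 15%.
5. Allow about 20 minutes of UV, which gives over 90% conversion. Films of this strength gel in seconds, but their gel time is no guide to droplet exposure.
6. Inspect the particles, and lengthen the exposure before adding initiator if you see debris. Check their shape afterward. Slowing the oil gives partly fused particles at 10 wt% monomer, and it is not known whether longer tubing avoids that.
7. Measure diameters and divide their standard deviation by their mean to confirm the CV.

Once the batch is clean and near 5%, wash and load it, measure release from a counted sample, and divide the desired scaffold dose by the release per particle.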